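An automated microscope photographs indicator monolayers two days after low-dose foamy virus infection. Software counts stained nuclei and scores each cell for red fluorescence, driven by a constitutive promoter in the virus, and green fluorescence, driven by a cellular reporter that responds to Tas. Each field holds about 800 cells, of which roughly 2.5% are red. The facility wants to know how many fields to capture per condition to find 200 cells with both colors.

An independently driven marker reveals genomes whether or not they make Tas. Thus, among c cells per field, c × f are red, and only a share p of those are green. Across m fields, the expected count is k = m × c × f × p, so m = k/(c × f × p). Silent or defective genomes can predominate, making 0.1 a better opening guess than 0.5. Here that requires 100 fields instead of 20. Support for this guess is limited, so estimate p from preliminary images of each condition.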